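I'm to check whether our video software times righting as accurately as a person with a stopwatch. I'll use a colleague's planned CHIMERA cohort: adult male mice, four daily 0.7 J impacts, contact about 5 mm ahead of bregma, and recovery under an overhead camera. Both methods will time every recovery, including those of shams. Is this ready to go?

The delivery point catches my eye, since moving a stimulus can preserve one response and lose another. Bregma impacts produce periorbital allodynia, whereas these forward ones can leave thresholds near sham while delaying righting just as much. That would mislead me if I took slow righting as evidence of headache.

But I'm only comparing two measurements of the same movement. Whether the mouse later develops a sensitive face cannot change how well they agree, and forward impacts still supply the long recoveries I need. I'll keep the plan, have the stopwatch operator work without seeing the software's output, and plot the paired differences against their means.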